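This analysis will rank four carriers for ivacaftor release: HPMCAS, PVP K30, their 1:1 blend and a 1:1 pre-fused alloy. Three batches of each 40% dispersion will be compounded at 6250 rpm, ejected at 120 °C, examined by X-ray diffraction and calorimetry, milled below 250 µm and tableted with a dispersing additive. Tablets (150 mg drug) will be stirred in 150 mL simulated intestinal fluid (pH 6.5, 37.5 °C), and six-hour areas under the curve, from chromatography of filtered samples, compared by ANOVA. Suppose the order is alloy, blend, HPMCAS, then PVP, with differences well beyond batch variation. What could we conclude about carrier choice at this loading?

The obvious reading is that the pre-fused alloy is the best of the four carriers at 40% loading. Both mixed carriers outperform either polymer alone, and because the alloy and blend have the same composition, the gap between them indicates a benefit of pre-fusing. Three independently compounded batches make this a comparison of formulations rather than of single lucky preparations.

Incomplete conversion to amorphous drug could undo that reading. Ivacaftor melts far above the 120 °C ejection temperature, so it must dissolve into the polymer during compounding. If crystals survived in HPMCAS but not in the mixed carriers, its third place might reflect processing. However, every batch will be examined by diffraction and calorimetry before tableting, and enough crystalline drug to withhold a substantial share of the dose would give clear Bragg peaks. Traces below detection, roughly a few percent or less, would remove little of the available drug. To matter, they would have to seed precipitation selectively and reproducibly in the HPMCAS tablets, although HPMCAS is a good inhibitor of crystal growth. Nothing in the supposed result points to that, and crystals in HPMCAS could not explain why the alloy beats the blend. A batch with detectable crystals would be reported as such and its compounding revisited.

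The dissolution test suits the question. A nominal concentration of 1 mg/mL is far above ivacaftor's crystalline solubility, so the six-hour area rewards both releasing the drug and keeping it in the filterable fraction. Pairwise comparisons after the ANOVA, with batch as the replicate, will establish each step in the order.

With the planned solid-state checks showing amorphous material, the ranking holds. For tablets made by this process at 40% loading, the alloy gives the greatest in vitro exposure and is the carrier to take forward, followed by the blend, HPMCAS and PVP K30.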